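# Brief hypoxia induces glioblastoma stress granules in pyruvate-free DMEM, but Neurobasal medium may block them

When inducing stress granules with acute hypoxia, it is natural to leave stem-like glioblastoma cells in their growth medium, such as 1:1 Neurobasal and DMEM/F12 with B-27, N-2, EGF and FGF. However, granules can fail to form in pyruvate-containing Neurobasal, although this block is less certain than the response in pyruvate-free DMEM. In that DMEM, below 1% oxygen, about two thirds of primary U3024 cells form granules within one hour, and U251 cells respond robustly within two.

Sodium pyruvate is the likely explanation, but it isn't proven, as moving to serum-free DMEM also withdraws antioxidants and growth factors, which could sensitize cells to hypoxia. The full medium switch below works either way, but don't assume that omitting only pyruvate from supplemented medium will.

1. Use high-glucose DMEM with glutamine and no sodium pyruvate. For U3024 cells, switching to this medium without serum about one hour before hypoxia works. U251 cells respond when grown in it routinely with 10% serum. Treat normoxic controls identically.
2. Remove half the medium to limit dissolved oxygen, then flush the chamber with nitrogen for ten minutes to get below 1% oxygen.
3. Expose U3024 cells for one hour in total, or U251 cells for two hours with a reflush halfway.
4. Fix immediately, whichever line you use. Granules in U251 cells dissolve completely within 15–30 minutes of reoxygenation, so a delay can cost the entire signal.
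5. Score the percentage of cells with cytoplasmic foci positive for both TIAR and G3BP2.

Suppression isn't established for DMEM/F12 alone or standard DMEM with 1 mM pyruvate, so don't assume that they either block or permit granules. The same caution applies to other lines, milder or chronic hypoxia, and other stressors. Added pyruvate does not prevent the granule persistence caused by raloxifene with hypoxia.

To check your own cells, compare growth medium, pyruvate-free DMEM and that DMEM plus 1 mM pyruvate, each under hypoxia and normoxia. The add-back separates an effect of pyruvate from the rest of the medium change.

Keep your growth medium if it already gives a clear response, or if behavior in that medium is your question. Otherwise, when hypoxia yields few granules in a pyruvate-containing medium, repeat the exposure in pyruvate-free DMEM before concluding that the cells cannot form them.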